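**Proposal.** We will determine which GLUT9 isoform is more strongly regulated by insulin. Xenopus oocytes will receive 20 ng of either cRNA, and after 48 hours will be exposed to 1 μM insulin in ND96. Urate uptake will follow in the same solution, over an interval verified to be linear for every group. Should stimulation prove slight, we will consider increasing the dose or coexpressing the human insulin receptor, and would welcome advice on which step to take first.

**Review.** Uptake nearing equilibrium would be the common explanation for a compressed response, but the linearity check excludes it.

Both fallbacks assume that a weak output means too little input. Yet the design depends on a pathway native to the host, and never varies the environment in which it operates. Where that environment restrains the response, one can spend months adding stimulus or components to a cell that already has enough of both.

The oocyte's own receptor is sufficient to stimulate GLUT9, even at 50 nM insulin. The obstacle is the 2 mM K⁺ in ND96, which probably attenuates signalling. As written, expect a slight rise for GLUT9b and little or none for GLUT9a. Without K⁺, the fold ranking reverses, with GLUT9a roughly tripling. The authors risk both blaming the receptor and reporting an order that depends on their buffer.

Their first step should be isotonic K⁺-free medium, and I would put it in the main plan. Express in ND96, then rinse into the same recipe with NaCl replacing KCl for 30 minutes of insulin pretreatment and for uptake. Titrate from 50 nM to 1 μM, recheck linearity, and retain ND96 in parallel, each buffer having untreated and water-injected controls. GLUT9b's baseline is nearly triple GLUT9a's without K⁺, so its smaller ratio can represent about as much added transport. The comparison must therefore give absolute increments together with fold changes, and name the buffer.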